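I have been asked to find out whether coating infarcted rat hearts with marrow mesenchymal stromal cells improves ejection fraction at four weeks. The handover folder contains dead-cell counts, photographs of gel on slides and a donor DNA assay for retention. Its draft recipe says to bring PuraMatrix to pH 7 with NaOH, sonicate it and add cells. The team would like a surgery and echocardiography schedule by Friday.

A four-week treatment effect starts with living cells staying on the ventricle, so a failed coat would look like an ineffective therapy. That makes the recipe my first job. NaOH clumps this peptide and raises cell death. Sonication afterward fixes the survival problem, but I should expect nearly all of that material to leave the heart within an hour. Good counts and slide photographs cannot rule this out.

I will drop the base and let salt start assembly just before application. For each rat, I need 26 µL of sonicated 2.5% stock, topped up to 40 µL with concentrated sucrose to about 10% sucrose. At the open chest, I will blend in a million cells in 40 µL of Hanks' balanced salt solution and spread it in drops. That gives 0.8% peptide, within the useful 0.8–1.0% range. The cells can manage an hour at the resulting pH of 4–5.

Before booking echocardiography, I want saline-level viability at 10 and 60 minutes and labeled cells still present an hour after closure. Donor DNA can support the retention check, but it cannot tell me that the cells are alive.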